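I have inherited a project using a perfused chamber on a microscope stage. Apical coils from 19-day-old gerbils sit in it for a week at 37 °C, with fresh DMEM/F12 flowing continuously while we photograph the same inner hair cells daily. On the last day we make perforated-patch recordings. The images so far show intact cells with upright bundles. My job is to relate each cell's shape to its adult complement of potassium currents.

I should buffer the perfusate to about 40 µM free calcium, using roughly 2.2 mM HEDTA and checking the result. Continuous flow still delivers millimolar calcium, which shuts most resting transducer channels and removes the depolarisation that maintains maturity. Healthy-looking cells would probably lose fast BK current by about day 5 and regain the immature inward rectifier, roughly 100 pA by day 8. Perforated patch cannot undo that. Low calcium protects only partly, and the evidence is sparse, so I will check both currents against freshly dissected coils.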